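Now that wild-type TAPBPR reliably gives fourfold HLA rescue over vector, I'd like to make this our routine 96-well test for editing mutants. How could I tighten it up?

I'd first check your construct. With its native transmembrane domain and tail, even editing-defective TN6 can rescue HLA-A\*02:01, probably by chaperoning nascent molecules. Fuse the luminal domain to the HLA-G transmembrane domain, so it reaches the surface and rescue better reflects binding to folded HLA. Run wild type and TN6 in both formats, since your cells and allele may behave differently. Proceed only if the wild-type chimera rescues and its TN6 version stays near vector.

Then titrate wild-type DNA and choose a dose giving about 50 to 70% of maximal rescue, because saturation makes partly defective mutants look normal. Try 1 to 100 ng per well, keeping the total at 100 ng with empty vector. Include a fluorescent reporter, ideally on the same transcript, so you can compare mutants within one expression gate.

Put vector, the wild-type and TN6 chimeras, and tapasin on every plate. Run triplicates from master mixes, vary their positions between runs, and fill the outer wells with PBS. Fix the seeding density, passage range and harvest time, usually 24 to 48 hours. Use saturating antibody and a viability dye, and collect at least 2,000 live, reporter-positive singlets per well.

Subtract the vector median fluorescence and report each mutant as a percentage of wild-type rescue on that plate, averaging three independent transfections. Before screening, run a plate of alternating vector and wild type, aiming for CVs around 10% or less and a Z′ near or above 0.5.

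Confirm hits with a second, sequenced prep, a blot and a surface tag stain, since a reporter won't reveal unstable or retained protein. If transient expression stays noisy, switch to low-copy lentiviral lines. Surface rescue is still indirect, so use a peptide exchange assay before calling a mutant editing-defective.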